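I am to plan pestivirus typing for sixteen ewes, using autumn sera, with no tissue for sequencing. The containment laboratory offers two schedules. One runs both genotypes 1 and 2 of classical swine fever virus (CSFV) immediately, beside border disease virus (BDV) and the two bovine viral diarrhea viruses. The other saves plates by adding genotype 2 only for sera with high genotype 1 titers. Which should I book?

The cheaper schedule makes one variant the gatekeeper for its whole family. That works only if everything I care about registers on it. Recognition depends on small local features, and a relative without them can slip by.

Microscopists meet this with the membrane dye DiI, which can leave very thin tubules poorly stained, possibly through uneven partitioning. Someone inspecting only the bright structures would never examine those tubules.

My gatekeeper would be genotype 1. If it read low, I would order no follow-up, and a modest cross-reaction with BDV would become my diagnosis.

I couldn't deduce which genotype fails, but it is known for one CSFV-related ovine isolate: infected sheep neutralize genotype 2 strongly, and genotype 1 generally less than BDV. So one strain won't cover CSFV, and I'll book the first schedule. I'll ask for Alfort/187 with both Diepholz and Catalonia01, since even those genotype 2 strains can differ severalfold, plus the ovine virus if they have it. I'll compare each species' highest endpoint without averaging genotypes. If genotype 2 leads the other species fourfold across animals, I'll suspect the ovine virus and ask the veterinary authority to exclude swine fever.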